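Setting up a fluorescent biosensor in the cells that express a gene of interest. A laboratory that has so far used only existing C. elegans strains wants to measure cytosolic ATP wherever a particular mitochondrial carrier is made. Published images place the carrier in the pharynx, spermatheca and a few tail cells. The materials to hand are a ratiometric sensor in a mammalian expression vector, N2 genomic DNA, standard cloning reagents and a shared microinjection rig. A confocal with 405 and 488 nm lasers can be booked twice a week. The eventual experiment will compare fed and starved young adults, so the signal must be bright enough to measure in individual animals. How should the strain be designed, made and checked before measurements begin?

I would drive the sensor from the carrier's promoter on an extrachromosomal array, which is quick and usually bright.

Amplify about 2 to 3 kb upstream of the start codon from N2 DNA, first checking WormBase in case the gene lies in an operon. Assemble this with the sensor and unc-54 3' UTR, omitting any targeting sequence. Confirm that the sensor suits your lasers and works at 20°C. A synthesized, codon-optimized version with introns often improves brightness. Check whether the published reporter contained the whole gene, because some tissues may need enhancers in the native introns, which synthetic introns do not replace.

Inject 20 to 30 young adults with 20 ng/µl construct, 50 ng/µl rol-6 marker and filler DNA to 100 ng/µl. Keep three independent lines and check the following:

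- Expression should match the published pattern in each tissue. Missing tissues may need more upstream sequence or the native introns. Build the introns in, or try co-injecting them all as short PCR products (2 to 6 ng/µl each) with a linear sensor cassette so they can join the same array. This may not work for every gene, so compare with your original lines.
- Both channels should be well above nontransgenic background, fed and starved, since gut autofluorescence changes with starvation.
- The ratio should shift when 10 to 20 mM azide depletes ATP.
- Growth and brood size should resemble marker-only controls.

If mosaicism is troublesome, integrate and outcross four times. Single-copy insertion is more uniform but dimmer.

Build an ATP-insensitive control alongside, because many sensors respond to pH. For measurements, immobilize with polystyrene beads on 10% agarose, never azide.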